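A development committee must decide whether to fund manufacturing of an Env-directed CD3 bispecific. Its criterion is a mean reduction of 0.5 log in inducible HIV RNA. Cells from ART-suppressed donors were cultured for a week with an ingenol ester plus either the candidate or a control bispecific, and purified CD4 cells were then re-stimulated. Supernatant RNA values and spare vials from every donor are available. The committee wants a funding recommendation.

The recommendation depends on what the mean represents. Let V be a donor's re-stimulated RNA after vehicle pretreatment. Ingenol esters are PKC agonists, which alone can lower that response, so write A = aV for agonist alone. Adding control bispecific gives C = cA, and Env targeting gives T = kC.

It follows that T/V = ack mixes three effects, whereas T/C isolates k. However, k describes only the response that survives pretreatment. If the agonist has already removed or silenced the cells the candidate would attack, k can approach one even for a capable molecule.

Suppose a fraction f of donors cannot show an effect and the others show a log reduction d. The pooled mean is about (1 − f)d. With half affected, the others must reach a full log to meet the committee's criterion. T and C alone cannot reveal a, and other donors cannot supply it, so use the spare vials.

1. Run V, A, C and T together in replicate for every donor, with antiretrovirals throughout and matched total bispecific concentrations.
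2. Purify CD4 cells after seven days, and re-stimulate equal viable numbers from each arm for three days.
3. Estimate a as A/V. Have someone blind to T fix and apply a rule flagging drops beyond replicate scatter.
4. Verify that C/A is close to one. Otherwise, suspect target-independent CD3 effects.
5. Obtain 100 × (1 − T/C) from medians, apply a rank test, and check that C comfortably exceeds the quantification limit. The log reduction is −log10(T/C).
6. Give the committee the overall mean and both group means.

A shortfall concentrated in flagged donors is inconclusive and argues for more donors before rejecting the candidate. A shortfall in unflagged donors with ample signal counts against it. Support for this model is limited, so exclude nobody. RNA also remains an indirect measure, because reductions do not prove death and newly activated proviruses can mask it.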